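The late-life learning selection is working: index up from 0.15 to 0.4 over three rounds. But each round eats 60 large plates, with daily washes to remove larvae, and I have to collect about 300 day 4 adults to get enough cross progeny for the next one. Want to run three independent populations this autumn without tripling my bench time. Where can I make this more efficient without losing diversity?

I would keep the selection assay as it is and work first on the yield per mother, since needing 300 adults suggests that many contribute little. Put the selected animals on small food spots in groups of about ten, with 20 to 30 day 1 males from the same population, and collect progeny for two or three days. If you currently select the fathers too, keep doing so, because unselected males would roughly halve the gain per round.

Also try a one-day FUdR pulse, which can increase progeny from day 4 matings and may save washes by stopping early eggs hatching. Give 25 µM from late L4 (48 to 72 hours after egg preparation at 23°C), then wash onto drug-free plates and watch for returning larvae. The size of the benefit is uncertain, so measure it in your population.

Before cutting numbers, mate 30 pulsed and 30 untreated selected mothers individually, and count how many give cross progeny and how many each produces. Diversity depends on how many parents contribute and how evenly, so aim for 50 to 100 productive mothers per population and take similar numbers of larvae from each mating plate. If half are productive, 150 to 200 adults should do.

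For the washes, pool each population onto a wide 35 to 40 µm nylon mesh and rinse the larvae through, checking first that it retains your youngest adults. Replate about 1,000 adults per 10 cm plate on roughly tenfold concentrated bacteria, seeded in bulk. Food, crowding and handling all affect learning, and FUdR may too, so compare the index under the old and new routines once before switching. Give each population its own mesh, and stagger the starts so that assays fall on different days.

If late fertility remains limiting, switch to family selection. Breed 40 to 50 families while young, hold their offspring at 15°C, assay aged relatives, and continue from the best third. This avoids late mating, but costs more assays and narrows diversity faster. The auxin-inducible spe-44 system can eliminate larval washes if the hermaphrodites stay unmated, but introducing it without a bottleneck is only worthwhile for a longer project.

Freeze a large sample every round. For independent replicates, start all three from the ancestral stock, since splitting the improved population only replicates what happens from round four onward.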